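A hasty reader of recordings from resting sensory neurons would dismiss a peptide that unhooks the sodium channel Nav1.8 from its anchor. Yet it lowers sodium conductance once the neurons are sensitized, probably because newly delivered channels need anchoring.

The mould regulator LaeA can be misjudged too. Mutants lacking it still make certain compounds on rich agar, possibly by another route, but fail to on leaner agar. In each case, an undemanding setting conceals a contribution.

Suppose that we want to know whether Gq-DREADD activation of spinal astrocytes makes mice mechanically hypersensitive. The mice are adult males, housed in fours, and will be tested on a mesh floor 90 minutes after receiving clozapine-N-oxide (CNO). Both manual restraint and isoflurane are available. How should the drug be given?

One option would activate cells in an unusually quiet system, where effects needing a second signal go unseen. Anesthetized mice would resemble the resting neurons or well-fed mould, with touch as the missing demand, so hypersensitivity might be underestimated.

In male rats, touch and movement in the opening minutes seem even to decide direction, with nociceptive synapses strengthening when they are present and weakening otherwise. Anesthetized dosing can eliminate hypersensitivity despite awake testing. For mice this is only a suspicion. Inject habituated mice awake, intraperitoneally, and let them move immediately. If anesthesia is wanted, pilot both methods, each with control-vector mice given CNO. A smaller threshold drop after anesthesia would rule out using it.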